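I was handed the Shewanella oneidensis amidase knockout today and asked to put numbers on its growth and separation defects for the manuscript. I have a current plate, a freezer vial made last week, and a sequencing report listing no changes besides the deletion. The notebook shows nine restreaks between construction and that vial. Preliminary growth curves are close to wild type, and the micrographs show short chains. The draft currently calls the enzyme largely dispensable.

The nine restreaks bother me. An amidase mutant can grow much better and chain much less after only five or so, without sequencing turning up a suppressor. More replicates from this plate would just give me a precise description of what the strain has become, and last week's vial has the same history. What I need most is a fresh mutant to compare with its descendants.

I'll rebuild the deletion and freeze several independent isolates as soon as I have them, taking care to include any tiny or sticky colonies. Construction steps go into the passage count. That same day I'll record colony size, texture and morphology. I'll work from plates, since the sickest isolates might not grow in broth.

Next I'll carry the isolates and parent through nine restreaks, freezing as I go. Five would be my minimum, but I have to match the strain in the draft. Then I'll revive early and late stocks together and measure them with as little regrowth as possible.

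For chaining, I want the full length distribution, clumps included, from barely disturbed wet mounts. Short chains could be present throughout, so the thing to watch is whether the very long ones vanish. Electron microscopy could miss those if they clump. Growth, texture, chaining and motility each get their own column, because a lasting motility defect wouldn't prove that anything else had held steady.

I'll sequence both ends of the series for secondary mutations and complement to confirm the gene's role. Neither replaces the early measurements.

As far as I know, this recovery rests on qualitative evidence in one other species, so I can't assume it or correct for it. If I see it, we report both states with passage numbers and lead with the earliest. If the fresh isolates match their descendants, passaged cultures will do for those traits, although checking for adaptation within the first colony would take something like inducible depletion.

For now, I'm replacing "largely dispensable" with a statement that this passaged strain has no detected secondary mutations and may initially have been more impaired.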